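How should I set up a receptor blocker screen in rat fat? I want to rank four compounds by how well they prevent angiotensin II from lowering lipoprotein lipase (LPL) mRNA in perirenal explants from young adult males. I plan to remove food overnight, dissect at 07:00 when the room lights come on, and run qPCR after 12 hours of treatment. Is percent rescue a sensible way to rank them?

Yes, but your schedule will probably leave nothing to rescue. Angiotensin II lowers LPL mRNA in fat taken from fed rats 6 or 12 hours after lights-on, but not detectably in fat taken at lights-on, at mid-dark or after a 12-hour fast. Whether timing still matters after about two days of preculture is unclear, so don't count on resting the tissue.

Leave food available until euthanasia and dissect at 13:00. Give every rat vehicle and 1 µM hormone-only wells, confirm suppression between them, and rank the blockers against that drop.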